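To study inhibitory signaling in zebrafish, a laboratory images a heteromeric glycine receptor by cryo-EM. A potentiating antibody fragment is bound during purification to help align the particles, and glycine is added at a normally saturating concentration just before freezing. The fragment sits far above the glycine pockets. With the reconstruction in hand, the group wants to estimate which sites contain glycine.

Ligand density reflects occupancy, and filling requires an open lid. Neglecting dissociation, occupancy after time t is roughly 1 − exp(−kpLt), where k is the open-pocket association constant, p the open fraction and L the glycine concentration. A prebound potentiator may remotely drive p toward zero in subunits it touches, so high L cannot guarantee filling.

Therefore, predict possible vacancies wherever a contacted subunit supplies the lid. Evidence for this mechanism is sparse. Test it by comparing those pockets with uncontacted ones at one contour, without symmetry, and repeating with glycine added first.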